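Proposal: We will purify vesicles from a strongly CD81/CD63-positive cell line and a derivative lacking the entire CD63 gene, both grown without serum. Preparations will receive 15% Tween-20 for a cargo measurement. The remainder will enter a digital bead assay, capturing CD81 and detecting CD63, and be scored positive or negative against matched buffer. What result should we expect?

Review: The material is lysed before measurement, and a detector that recognises small parts can go on counting after the whole is gone. In this assay, Tween-20 can even increase the signal, probably by producing extra fragments with both markers. That would spoil a disruption control or inflate a concentration.

Such a gain, however, requires both proteins to be present. It may well occur in the parental sample, where it would only strengthen a positive. No amount of splitting can give CD63 to vesicles from cells without the gene, and the proposal asks only for a yes or no. Expect a positive parent and a negative derivative, and proceed as written.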